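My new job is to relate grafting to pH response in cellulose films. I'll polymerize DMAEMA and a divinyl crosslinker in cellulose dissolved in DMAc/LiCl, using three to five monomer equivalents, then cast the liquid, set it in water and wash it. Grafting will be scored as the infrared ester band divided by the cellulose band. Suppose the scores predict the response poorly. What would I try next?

Uneven film thickness is everyone's first suspect, but dividing one band by another largely cancels it. More troubling is that my score detects a chemical group wherever it sits, while I want it in just one form. Other forms will pad the number, especially if mine is scarce. I'm reminded of the DNase I stain for unassembled actin, which also marks mitochondria and filament ends, and so probably distorts comparisons across a cell.

My mitochondria would be beads of crosslinked poly(DMAEMA), locked in as the film sets. They can generate most of the ester signal, so I could be plotting response against microgel and wrongly deciding that grafting is irrelevant. Further washing won't dissolve them.

At about 30 µm, though, they can be taken out before casting. I'd dilute fresh mixture fivefold with dry DMAc/LiCl, give it ten minutes at 1,450 × g, and run the supernatant through a 10–16 µm frit. Then I'd precipitate and wash the filtrate, measure its 1724/897 cm⁻¹ ratio, and test films made from that fraction, recording microgel mass as a separate variable.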